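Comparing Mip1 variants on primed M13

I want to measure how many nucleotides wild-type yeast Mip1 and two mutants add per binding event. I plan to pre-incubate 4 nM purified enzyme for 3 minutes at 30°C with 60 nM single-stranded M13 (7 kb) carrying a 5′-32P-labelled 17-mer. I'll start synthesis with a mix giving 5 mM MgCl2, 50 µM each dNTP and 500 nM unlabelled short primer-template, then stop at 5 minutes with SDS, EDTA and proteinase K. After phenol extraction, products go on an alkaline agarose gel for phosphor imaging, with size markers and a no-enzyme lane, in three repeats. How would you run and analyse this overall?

Let's follow the labelled primer. During pre-incubation, we keep magnesium out so the exonuclease cannot trim it. At most 4 of the 60 nM is bound, so one round extends about 7% of primers. Even full-length copying then uses only 28 µM of our 200 µM nucleotide.

Could released enzyme extend a product again? The trap is only about eightfold over labelled primer, so some will return to M13. However, unused primers greatly outnumber products, and extending a fresh one still records a single binding event. Lengths become appreciably inflated only once a sizeable fraction has been used.

Next, extraction could lose protein-bound DNA, but SDS and proteinase K release it. Very short products can run off or diffuse from agarose, so we'd check a poorly processive mutant on denaturing polyacrylamide.

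We can run this as planned, adding a trap-before-enzyme control and checking that lengths plateau between roughly 2 and 10 minutes, with no more than about 10–15% of primers extended. We subtract the no-enzyme background, exclude unextended primer, convert migration to length and subtract 17. Each molecule carries one label, so intensity counts molecules without any length correction. We report the median and distribution of nucleotides added for each variant, treating full-length products as lower bounds.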